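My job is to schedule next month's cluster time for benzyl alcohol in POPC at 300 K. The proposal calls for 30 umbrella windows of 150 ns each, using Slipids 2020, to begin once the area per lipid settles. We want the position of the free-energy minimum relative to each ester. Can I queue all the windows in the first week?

Every window will inherit the same landmarks, and those landmarks are bonded to a region that was reparameterized for its own sake. Getting one piece of a molecule right can displace the next piece. Extra sampling would only make me more confident of the displaced position.

Here the reworked piece is the headgroup with glycerol, and my landmarks are the esters. Structurally, sn-1 should sit deeper. If the two coincide, the minimum will look equally far from both, and I could spend the whole allocation on that artifact.

They do coincide in POPC with the 2020 parameters, probably because the refit changes how the chains emerge. The sn-1 order error also rises about fourfold, with false splitting at C2 and C3. The area stays put, so our starting criterion would catch none of this.

Week one therefore goes to solute-free bilayers, original and updated, each with 1.4 nm cutoffs. I'll compare upper-chain order with NMR, flag same-carbon hydrogens more than 0.02 apart, and require |z(sn-2)| − |z(sn-1)|, measured from the bilayer center, to be positive beyond its block-averaged uncertainty. The limited evidence favors the original, so I'll provisionally book the windows with it for week two. Since nobody has shown me how the solute responds, I'll reserve the last week for repeating the windows around the minimum with the update.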